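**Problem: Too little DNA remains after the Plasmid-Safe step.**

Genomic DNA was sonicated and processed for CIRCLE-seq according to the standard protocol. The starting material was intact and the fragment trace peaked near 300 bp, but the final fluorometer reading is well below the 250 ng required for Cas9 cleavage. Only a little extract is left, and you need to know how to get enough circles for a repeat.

Switch to enzymatic fragmentation before collecting more tissue. Digest 3.5–4 µg of EDTA-free DNA to about 300 bp, for example with KAPA HyperPlus, and make circles as usual. This can fill a reaction that nominally takes 25 µg of sonicated DNA. Simply adding input leaves the poor recovery unchanged, and a good size trace cannot show whether ends will ligate. The improvement is not widely established, so measure your own recovery as circle mass divided by input mass. Resample only if 250 ng times your reaction count, including controls, divided by recovery exceeds your stock.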